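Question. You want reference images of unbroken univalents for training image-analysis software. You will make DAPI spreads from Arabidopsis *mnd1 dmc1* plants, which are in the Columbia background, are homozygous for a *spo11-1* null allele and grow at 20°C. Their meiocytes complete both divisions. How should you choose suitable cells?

Model answer. Choosing by eye takes appearance as evidence of integrity, which is risky wherever damage can lie hidden until a later strain. In ordinary *mnd1 dmc1* plants, whole-looking univalents can carry breaks that emerge at anaphase II, probably because cohesion has held the pieces together. Repair in those plants must be judged after sisters separate, with seed set checked against *dmc1*.

Concealment requires a break to conceal, however. These plants lack SPO11-1, so they never make the programmed breaks that *mnd1* fails to repair. Choose cells in the usual way, by finding well-spread metaphase I figures with ten distinct univalents and photographing them at consistent settings.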